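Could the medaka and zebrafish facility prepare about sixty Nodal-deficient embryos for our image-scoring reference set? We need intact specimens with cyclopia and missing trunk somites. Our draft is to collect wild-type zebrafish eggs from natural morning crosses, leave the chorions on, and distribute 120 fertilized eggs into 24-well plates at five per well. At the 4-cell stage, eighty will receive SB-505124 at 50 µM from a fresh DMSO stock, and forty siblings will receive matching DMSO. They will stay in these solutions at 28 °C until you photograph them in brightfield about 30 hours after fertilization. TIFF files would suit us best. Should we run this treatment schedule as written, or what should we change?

The requested phenotype depends on blocking Nodal before it induces mesendoderm during the blastula stages. SB-505124 inhibits the relevant receptors, ALK4, ALK5 and ALK7, and addition at the 4-cell stage leaves plenty of time for it to enter beforehand. Continuous exposure prevents signaling from recovering. At 50 µM, the expected result is loss of prechordal plate and most trunk mesoderm, giving cyclopia and absent trunk somites, usually with some tail somites retained.

The chorion is not a serious barrier to this small molecule at that concentration, and removing it would expose fragile embryos to damage during gastrulation. Nor is prolonged treatment likely to destroy the specimens. Severe Nodal deficiency is eventually lethal, but such embryos ordinarily remain intact beyond 30 hours, by which time both the eye and trunk defects are readily visible in brightfield.

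Treated and control embryos share parents, solvent, temperature and density, leaving the inhibitor as the only systematic difference. A fault common to both, such as poor eggs or fouled wells, would be evident as abnormal DMSO siblings, and five embryos per well is modest for this duration. Inhibition of related Activin and TGF-beta signaling would escape that control, but it matters for a mechanistic claim and does not compromise a reference set selected on morphology.

The numbers are also reasonable. Sixty specimens from eighty requires a 75 percent yield. Unfertilized eggs are already excluded, and an early, strong block should affect nearly all survivors, leaving room for ordinary losses against an approximate target.

Run the schedule as written, with chorions on, 50 µM SB-505124 from the 4-cell stage, matched DMSO siblings and brightfield TIFFs at about 30 hours. I am confident it will produce the requested phenotype, and fairly confident it will supply about sixty intact specimens.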